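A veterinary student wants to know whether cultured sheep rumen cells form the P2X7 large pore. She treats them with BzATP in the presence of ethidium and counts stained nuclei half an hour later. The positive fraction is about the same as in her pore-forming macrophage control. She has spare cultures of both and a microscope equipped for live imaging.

Ethidium is small enough to enter cells that exclude larger dyes.

**1. Do her matching counts establish the pore?**

No. Restricted permeability can give the same final count, even when uptake starts later.

**2. What should she measure next?**

She should film ethidium and the larger TO-PRO-3 in parallel wells of both cultures, comparing onset times and positive fractions with vehicle, agonist, and agonist plus selective antagonist.

**3. Which outcome supports the pore?**

Antagonist-sensitive entry of both dyes does. If only the macrophages admit TO-PRO-3, her cells show no detectable large pore under those conditions.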